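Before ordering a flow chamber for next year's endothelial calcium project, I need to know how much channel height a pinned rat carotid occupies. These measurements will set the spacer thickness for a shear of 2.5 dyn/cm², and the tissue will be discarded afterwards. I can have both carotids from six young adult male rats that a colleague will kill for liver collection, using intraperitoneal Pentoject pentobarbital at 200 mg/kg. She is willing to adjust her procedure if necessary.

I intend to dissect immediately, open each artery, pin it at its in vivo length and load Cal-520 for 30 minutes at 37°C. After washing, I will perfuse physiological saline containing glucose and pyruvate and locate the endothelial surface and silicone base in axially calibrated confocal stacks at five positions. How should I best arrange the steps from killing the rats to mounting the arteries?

All I need from these arteries is the height of the luminal surface above the silicone. Shear between parallel plates varies with the inverse square of the gap at a given flow, so a 10 µm error in a gap of, say, 500 µm changes it by about 4%. That gives me a scale for judging whether the killing method matters.

Concentrated pentobarbital is strongly alkaline and can injure tissue it touches in the abdomen. That would concern me for mesenteric vessels, but the carotids meet only drug diluted and buffered in blood. It could still affect calcium signalling or relax smooth muscle. However, I am measuring no calcium responses, and dissection, loading and washing allow time for drug to leave. In an opened elastic artery held at its in vivo length, wall material and stretch should influence height much more than residual tone does.

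Could I mistake another layer for the surface? Cal-520 is dim at resting calcium, and damaged endothelial cells may not retain it. But I only need enough labelled cells to locate a plane, and the endothelium is so thin that even a bare patch lies within a few micrometres of the right height. Axial calibration deals with optical distortion of depth, while five positions in each of twelve arteries should capture the unevenness from pinning. That unevenness will probably exceed any drug effect.

Physical damage to the neck would matter, since a torn or crushed artery would not lie as next year's preparations will. Confirming death by exsanguination avoids the trauma of cervical dislocation and fits readily with liver collection. A few minutes spent removing the liver should not alter wall thickness.

I am confident the proposed order will serve for choosing a spacer. My colleague can give her usual injection, confirm death with the neck intact and take the liver. I will remove both carotids straight away into saline, then open, pin, load, wash and image them as intended.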